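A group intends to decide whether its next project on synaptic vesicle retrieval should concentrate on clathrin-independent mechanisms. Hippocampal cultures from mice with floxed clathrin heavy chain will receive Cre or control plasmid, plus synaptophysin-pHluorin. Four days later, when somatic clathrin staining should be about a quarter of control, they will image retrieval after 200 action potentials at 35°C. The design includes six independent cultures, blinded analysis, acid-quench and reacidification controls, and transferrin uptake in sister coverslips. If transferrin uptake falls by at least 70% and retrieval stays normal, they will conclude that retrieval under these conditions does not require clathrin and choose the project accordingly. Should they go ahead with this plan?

A quarter of normal clathrin could still be a lot relative to this task. Two hundred action potentials release perhaps several tens of vesicles per bouton, and each small coat needs around fifty triskelia. That is a few thousand triskelia at most, and fewer if they are reused, since a coat can form and disassemble within the tens of seconds that retrieval takes. Terminals concentrate clathrin and only have to meet this demand briefly, so a fourfold reduction need not make it limiting, although labs have reported mixed results on whether it does.

The reduction at terminals may also be much less than fourfold. Cre stops new synthesis, but existing heavy chain decays over days, and a quarter remaining at day four represents only about two half-lives. Clathrin reaches boutons by slow axonal transport and may persist there after the soma has run down. Transferrin uptake reports mainly on the soma and dendrites, where endocytosis runs continuously, uses larger coats and draws on a different pool. It could fall by 70% while boutons retain enough for one stimulus train.

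The other risks are well covered. Six cultures and blinding deal with preparation variability and analyst bias, the quench and reacidification controls separate internalisation from acidification, and 35°C avoids the distortions of room temperature. None of these shows that clathrin has become scarce where retrieval happens. Normal retrieval is expected both if clathrin is dispensable and if the remainder is sufficient, so that result could not choose the project.

They should not go ahead with the present decision rule. They should keep the imaging design but extend depletion to around ten to fourteen days, with age-matched controls, and measure clathrin in the pHluorin-positive boutons themselves. If it is near background and retrieval remains normal, the clathrin-independent project is justified. If retrieval slows while exocytosis remains healthy, clathrin should stay in the project. If substantial bouton clathrin persists, or the neurons deteriorate first, they should treat the question as unresolved and not base their choice on this experiment.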